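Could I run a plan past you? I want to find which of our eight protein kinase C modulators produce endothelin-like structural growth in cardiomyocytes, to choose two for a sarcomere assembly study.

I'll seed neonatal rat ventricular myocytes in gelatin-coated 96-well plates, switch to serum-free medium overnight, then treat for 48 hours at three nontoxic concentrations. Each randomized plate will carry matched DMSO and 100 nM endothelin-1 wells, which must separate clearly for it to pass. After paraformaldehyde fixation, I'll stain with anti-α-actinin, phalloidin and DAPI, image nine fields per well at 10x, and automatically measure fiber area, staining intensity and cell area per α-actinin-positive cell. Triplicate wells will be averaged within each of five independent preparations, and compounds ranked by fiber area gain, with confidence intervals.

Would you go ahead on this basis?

Let us put the size of the structures beside what the microscope can see. A typical 10x objective resolves roughly a micrometre, with pixels of similar size. Sarcomeres repeat about every two micrometres, so their fine organization would be measured poorly. Here, though, we are measuring fiber bundles and cells tens of micrometres across. A cell of roughly 1,000 square micrometres covers around a thousand pixels or more, and growth of 30% adds hundreds. Neighbouring fibrils will blur together, but their combined area should still report structural growth, and the endothelin wells test that on every plate.

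Could we run short of cells or room? Nine fields cover roughly a third of a well, which should give us hundreds of myocytes or more. Crowding could cap spreading, and leftover serum stimulation could raise the baseline, but either would shrink the gap between endothelin and DMSO and fail the plate. Fibroblasts also stain with phalloidin, but serum withdrawal slows their expansion, and restricting measurements to α-actinin-positive cells largely removes their contribution.

Timing deserves a look because strong activators can deplete protein kinase C within hours to a day, well inside the 48-hour treatment. That would matter if we were inferring kinase activity from the endpoint. We are instead asking which compounds produce growth, which takes a day or two to accumulate and can outlast the initial signal. Three concentrations give us a reasonable chance of catching a response that weakens at higher doses. A compound might also flatten cells without building much contractile material, but we already have staining intensity and cell area to interpret alongside fiber area.

I would go ahead on this basis. The measurements suit the size and pace of the expected change, and detailed sarcomere organization belongs in the follow-up study. Closely matched compounds may swap places, but I am fairly confident that the risk of choosing two without real structural effects is low.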